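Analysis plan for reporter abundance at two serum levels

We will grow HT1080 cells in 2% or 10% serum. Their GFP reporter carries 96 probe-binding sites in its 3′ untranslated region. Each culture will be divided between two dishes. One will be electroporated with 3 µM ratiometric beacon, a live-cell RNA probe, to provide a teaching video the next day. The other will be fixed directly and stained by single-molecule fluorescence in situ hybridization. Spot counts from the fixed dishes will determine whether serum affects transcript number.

Counts will be analyzed without adjustment for the probe. Electroporating beacons at 1.6–4.8 µM raises this reporter's mRNA and protein in HT1080 cells at 24 hours, which would matter if loaded cells supplied the data. Here they supply only the video. The counted cells never receive beacons, and their hybridization probes arrive after fixation, when expression can no longer respond. We will therefore apply one spot threshold throughout, average the counts per cell within each culture, and compare serum levels with independent cultures as replicates.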